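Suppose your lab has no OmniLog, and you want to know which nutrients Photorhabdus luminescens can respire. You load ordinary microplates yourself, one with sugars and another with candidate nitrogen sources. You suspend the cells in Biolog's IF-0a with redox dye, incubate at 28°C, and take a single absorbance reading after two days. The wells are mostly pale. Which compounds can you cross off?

You cannot cross off any yet. IF-0a reportedly suppresses growth and respiration in Photorhabdus, and that would affect any plate or reader. Repeat the assay in M9 salts made without ammonium. The strains examined could not use inorganic nitrogen, so give the sugar plate 0.05% Casamino Acids. Give the nitrogen plate 20 mM mannose instead, with glutamine as its positive control. Because the evidence comes from one laboratory, compare both fluids yourself, with both supplements present and equal cells and dye. Paler wells in IF-0a point to the fluid.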